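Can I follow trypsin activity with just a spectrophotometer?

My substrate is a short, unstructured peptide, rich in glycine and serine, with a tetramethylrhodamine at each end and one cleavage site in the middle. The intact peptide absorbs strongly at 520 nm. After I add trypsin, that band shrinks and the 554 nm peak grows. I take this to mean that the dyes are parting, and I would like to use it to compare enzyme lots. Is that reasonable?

Yes. The 520 nm band comes from H-dimers, which are pairs of dyes stacked face to face, and its loss here reports cleavage.

That reading can fail when rhodamines sit on very short tethers in a rigid protein bundle. They may be close yet unable to align, so loosening the bundle can increase stacking even as the sites separate. Proximity then has to be measured independently, through the depolarization caused by energy transfer between the dyes. Your peptide is unstructured, however, so its dyes can already turn and stack. Cutting it simply lets them diffuse apart.

Record spectra of intact and fully digested substrate at the same concentration. Follow the absorbance at 554 nm and calculate the fraction cleaved as (A − Aintact)/(Adigested − Aintact). Multiply by the starting substrate concentration, then fit a line to roughly the first tenth of the reaction. Keep the buffer, temperature and amounts of substrate and enzyme the same for every lot, subtract any drift in an enzyme-free blank, and compare the slopes.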